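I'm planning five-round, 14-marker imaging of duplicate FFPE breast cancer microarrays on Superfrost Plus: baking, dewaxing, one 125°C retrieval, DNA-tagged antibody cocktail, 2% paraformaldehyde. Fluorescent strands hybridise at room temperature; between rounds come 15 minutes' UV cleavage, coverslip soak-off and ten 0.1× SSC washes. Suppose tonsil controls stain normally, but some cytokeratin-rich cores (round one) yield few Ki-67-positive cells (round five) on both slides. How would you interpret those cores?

Let's ask what this method assumes. Cyclic staining is usually worked out on cellular, well-fixed material like tonsil, and relies on the section staying attached and its antigens being preserved. Do our breast cores share those properties?

Small, fatty or fibrous cores grip less well, and after hot retrieval and four soak-offs we could lose some. Normal tonsil wouldn't exclude that, and duplicate cores could share the weakness. But to turn a Ki-67 fraction of 30% into 5%, using round-one cells as the denominator, we would need to lose over four-fifths of the tumour on both slides. Cytokeratin-rich areas are the cellular parts that generally hold best, and loss on that scale leaves obvious holes. Smaller losses remove positive and negative cells together, barely changing the fraction among those remaining.

Could the signal fade by round five? The antibodies were bound and fixed at the start, and tonsil shows that the docking strands survive cycling. Poor original fixation could weaken Ki-67 in an individual donor block, but we would mainly suspect that with poor morphology or other weak nuclear markers.

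Meanwhile, cytokeratin marks epithelium regardless of proliferation, and many breast cancers, particularly luminal A-like ones, have few cycling cells.

So we read those cores as most likely having low proliferation in the sampled epithelium. We score Ki-67 among cytokeratin-positive cells still present on a round-five nuclear counterstain, exclude visibly detached areas, and confirm from morphology that the epithelium is tumour. Strong ER and PR staining would support that reading.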